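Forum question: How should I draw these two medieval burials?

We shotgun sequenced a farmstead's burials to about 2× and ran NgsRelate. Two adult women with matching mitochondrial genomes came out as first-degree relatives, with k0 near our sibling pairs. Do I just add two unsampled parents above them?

**Best answer:** Exclude mother and daughter first. Genotype errors can raise k0, and decent depth does not guarantee the label. Plot their pseudo-haploid mismatch rate along each chromosome, smoothing until noise is well below a quarter of your unrelated average, b. Sisters wander through long runs at 0.5b, 0.75b and b, but mother and daughter hug 0.75b. Then impute and call identical-by-descent segments, expecting about three-quarters coverage for sisters and almost complete coverage otherwise. Trust agreement between these over k0, and without agreement, write only "first degree".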